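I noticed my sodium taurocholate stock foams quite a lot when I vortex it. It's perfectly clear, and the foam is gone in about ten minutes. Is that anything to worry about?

No, that's normal. Sodium taurocholate is a detergent, so it foams when you vortex air into it. A clear solution with foam that settles in ten minutes is just what you'd expect, and the foaming doesn't damage it, so carry on using the stock.

The only practical nuisance is that bubbles can make pipetting inaccurate and disturb OD readings. Mix by gentle inversion or swirling, or give the tube a brief spin after vortexing, then draw from below the surface. Reverse pipetting helps keep bubbles out of the wells if you're filling plates.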